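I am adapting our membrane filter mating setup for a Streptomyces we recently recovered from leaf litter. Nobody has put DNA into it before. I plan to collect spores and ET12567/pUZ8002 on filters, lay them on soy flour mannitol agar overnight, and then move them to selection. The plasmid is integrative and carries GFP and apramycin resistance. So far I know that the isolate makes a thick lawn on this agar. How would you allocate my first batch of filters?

Spend them first on comparing the agar underneath. Cells on a filter still feed from that medium, and soy flour mannitol (SFM) can grow a thick lawn while yielding no exconjugants. Casein starch agar can succeed where it fails. The cause is unknown and the evidence is narrow, so run both.

1. Make casein starch agar with 10 g starch, 1 g casein, 0.5 g K₂HPO₄ and 15 g agar per liter, at pH 7.

2. Grow the isolate on this, SFM and ISP4 for seven days at 30, 35 and 40 °C. Take spores from the best plate, remembering that good sporulation does not guarantee good mating.

3. Prepare SFM, casein starch and any better sporulation medium with 10 mM MgCl₂.

4. Assign both ET12567/pUZ8002 and S17-1 to each agar. S17-1 methylates its DNA, but can deliver over tenfold more exconjugants if your isolate accepts it. Add a plasmid-free donor filter per medium, which should yield nothing resistant.

5. Give spores ten minutes at 50 °C, then two hours in broth at 37 °C. Load 10⁷ or 10⁸ per filter, testing both, with 10⁷–10⁸ washed donors.

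6. After 14–20 hours at 30 °C, transfer to matching agar containing nalidixic acid and apramycin. Try 50 µg/mL each, after checking that your isolate tolerates the first and is inhibited by the second.

7. Hold the plates for ten days or longer. Restreak creamy, shiny, sporeless colonies under selection without added magnesium or calcium, because these salts can make true exconjugants resemble contaminants.

8. Record counts and exconjugants per recipient colony-forming unit. For a tagged strain, choose by count.

9. Amplify both integration junctions, show that the empty attachment site is gone, and compare fluorescence with untagged hyphae.

If spores disappoint, load unheated, homogenized young mycelium and use agar with 60 mM CaCl₂.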